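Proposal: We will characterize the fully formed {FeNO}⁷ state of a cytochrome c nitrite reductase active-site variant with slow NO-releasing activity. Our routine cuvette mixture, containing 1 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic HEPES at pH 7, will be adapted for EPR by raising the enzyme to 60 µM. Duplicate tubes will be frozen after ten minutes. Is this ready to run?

Review: The adaptation multiplies the catalyst while leaving what it consumes unchanged. A short-lived state can look permanent when a vast surplus keeps restoring it, and then dwindle on scale-up because the surplus has gone.

Your dye falls from 120 equivalents to two. Turnover will deplete it, and nitrosyl that loses NO will no longer be promptly replaced. Expect at best a third to a half of the full signal, in apparent conflict with the optical work. The early freeze could cost more. A variant's main formation phase can have a half-life near 30 minutes, probably set by loss of the proximal ligand, and ten minutes completes only a fifth of that.

Please revise the protocol to hold NO on the heme with a large excess of donor, added after reduction. Extend the first incubation to 30 minutes, then add DEANO to 1.8 mM from an anaerobic 20 mM stock at pH 11 or above. Allow 60 minutes more, capped, before freezing. Include a tube frozen just before the addition, against which the final sample should be two to three times as intense, with much the same line shape.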